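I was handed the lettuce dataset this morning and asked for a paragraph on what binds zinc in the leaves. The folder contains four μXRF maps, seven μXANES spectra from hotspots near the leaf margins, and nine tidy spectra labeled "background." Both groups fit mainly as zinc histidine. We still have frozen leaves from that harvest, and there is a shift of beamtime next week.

Ordinarily I would take matching hotspot and background spectra to mean uniform binding, but those nine may be tidy precisely because they are fairly zinc-rich. Fainter tissue could hold most of the zinc on another ligand, and more tidy points would never reveal it.

I'll check where the nine fall on the intensity histograms, allowing for thickness. Above all, I'll record bulk XANES on the leaves, still frozen, and compare it with the hotspots using identical standards and calibration. Until then, "histidine-like" describes sixteen locations, and whole-leaf binding remains undetermined.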